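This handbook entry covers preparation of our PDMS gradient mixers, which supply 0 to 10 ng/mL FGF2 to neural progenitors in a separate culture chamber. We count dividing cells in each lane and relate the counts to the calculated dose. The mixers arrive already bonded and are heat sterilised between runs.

1. In the hood, dissolve 71 mg Lipidure-CM5206 in 1 mL ethanol plus 9 mL chloroform (0.5 wt%). Never substitute ethanol alone, which can leave PDMS binding protein as though uncoated.
2. Briefly fill and empty the mixer using glass and PTFE, trying a spare first. Swelling probably anchors the polymer, which would explain why blocking withstands heat and ethanol washes.
3. Dry to constant mass before sterilising and rinsing, because chloroform harms cells.
4. Measure FGF2 leaving the mixer, since the supporting evidence covers only albumin.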